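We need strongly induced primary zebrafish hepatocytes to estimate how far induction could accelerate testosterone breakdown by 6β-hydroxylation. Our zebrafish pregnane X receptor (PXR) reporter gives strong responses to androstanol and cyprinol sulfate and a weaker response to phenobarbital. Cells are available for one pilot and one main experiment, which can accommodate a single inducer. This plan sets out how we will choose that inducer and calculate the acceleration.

The inducer will be chosen from enzyme activity in the pilot. Reporters roughly predict effective concentrations but can misrank maxima, possibly because hepatocytes clear steroids and bile salts. Although fish lack the constitutive androstane receptor, we expect phenobarbital to give about twice the activity of androstanol, and cyprinol sulfate to add little. Choosing androstanol could therefore halve our estimate.

We will expose cells for 48 hours to vehicle or to concentration series spanning each reporter's active range. Androstanol will bracket 20 μM. Phenobarbital will extend to 3 mM, with viability checks, because its half-maximal concentration (EC50) is near 1 mM.

We will fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration and n is the Hill slope. The compound with the highest maximum in healthy cells will enter the main experiment, where acceleration will be calculated as induced rate divided by vehicle rate.

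Our expected ranking rests on limited evidence, so the pilot will overrule it if they disagree. The estimate will apply only to this reaction in cultured cells.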